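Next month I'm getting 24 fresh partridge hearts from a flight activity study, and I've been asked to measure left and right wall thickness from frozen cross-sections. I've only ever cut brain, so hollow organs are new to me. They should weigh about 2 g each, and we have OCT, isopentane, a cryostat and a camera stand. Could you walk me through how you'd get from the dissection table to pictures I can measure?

I'd freeze a thick ring from each heart and photograph the cut block face, which avoids the distortion of thin sections. Practise on two spare hearts first.

- Rinse out clots with cold saline and relax the heart in cold KCl cardioplegia, then blot, trim consistently and weigh. Keep the time from death to freezing similar, since contraction changes wall thickness.

- Cut a 4 to 5 mm ring square to the long axis, centred about a third of the way from the atrioventricular groove to the apex.

- Lay it flat in OCT and gently fill both open cavities, removing bubbles. Keep the right one crescent shaped.

- Freeze in isopentane chilled on dry ice until white, then store wrapped at -80 °C.

- Equilibrate for 30 minutes at about -20 °C and trim to your chosen level. Collect 10 µm sections if you also want histology.

- Photograph straight on, with a coded label and a scale level with the face, before it frosts.

If you freeze the hearts whole instead, try about 0.18 mL of OCT per ventricle, half the predicted stroke volume for a 2 g heart. A full stroke volume can split the thin right wall, probably because OCT expands as it freezes.

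In ImageJ, measure blind to activity group and average three to five perpendicular readings per free wall. Exclude papillary muscles and the muscular right valve flap, which can look like a second wall. Account for body mass when comparing groups.

If the edges are hard to see on the block, measure H&E sections instead, using the same method for all 24.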